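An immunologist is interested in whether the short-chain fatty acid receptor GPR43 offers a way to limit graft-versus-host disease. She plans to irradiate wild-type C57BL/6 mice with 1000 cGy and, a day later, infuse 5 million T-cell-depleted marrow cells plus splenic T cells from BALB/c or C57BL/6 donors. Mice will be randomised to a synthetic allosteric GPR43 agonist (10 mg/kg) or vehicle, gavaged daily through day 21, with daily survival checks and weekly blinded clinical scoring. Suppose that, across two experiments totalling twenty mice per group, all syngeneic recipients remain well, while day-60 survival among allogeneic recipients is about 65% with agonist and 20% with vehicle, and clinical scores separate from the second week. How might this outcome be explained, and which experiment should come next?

I start with what survival and clinical scores register: weight loss, gut injury, infection and general sickness, whatever their cause. Radiation damage, failed marrow rescue or gavage injury could all contribute, but the syngeneic mice share those procedures and stay well. Allogeneic graft rejection is not covered by that control, though it seems unlikely to dominate after 1000 cGy with this marrow dose and added T cells. Separation from the second week fits GVHD, which chimerism and gut histology could confirm. Randomised wild-type mice given matching vehicle make me comfortable attributing the benefit to the compound.

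Would I see the same thing if GPR43 played no part? Three weeks of dosing could engage another target, but that action would have to be protective enough to raise survival from 20% to 65%. Ordinary toxicity would push the other way, and I have no particular reason to suspect strong incidental immunosuppression. Meanwhile, the intended receptor is present on gut epithelium and myeloid cells, where an oral drug could readily influence this disease. I regard an off-target effect as the less likely explanation, and one that the natural follow-up will test anyway.

My reading is that GPR43 activation reduces GVHD, most plausibly by supporting the recipient's intestinal barrier and repair, perhaps through inflammasome signalling and IL-18. Less early leakage of microbial products would weaken the amplification of donor T-cell responses, explaining a benefit that outlasts dosing. These data do not yet identify the responsible cells.

Next I would repeat the allogeneic transplant in Gpr43-knockout and wild-type littermate recipients, each randomised to agonist or vehicle, with wild-type donors throughout. I expect protection in wild types and its loss in knockouts, which would show dependence on host GPR43. Marrow chimeras could then separate radioresistant tissue from blood-derived cells. If protection persisted, I would test knockout donors before concluding that another target was responsible.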